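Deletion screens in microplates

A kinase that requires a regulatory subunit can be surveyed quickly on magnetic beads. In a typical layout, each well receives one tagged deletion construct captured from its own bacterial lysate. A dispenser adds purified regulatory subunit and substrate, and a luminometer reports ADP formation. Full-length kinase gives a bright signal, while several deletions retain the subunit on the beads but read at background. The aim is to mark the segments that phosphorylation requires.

Make every deletion in cells that also make the regulatory subunit, using a compatible second plasmid. The subunit may shield a sticky surface on the newly made kinase, and dispensing it later may be too late. Bright full-length wells offer no assurance, because an intact kinase may recover using the very segment that was deleted. Retention on beads is equally inconclusive, since inactive protein can still bind.

Capture the complexes through a tag on the kinase's unaltered end. Beads also collect aggregates, so elute and gel filter before plating. Quantify both proteins, equalise the kinase, and add free subunit until initial rates stop rising. Place separately made, mixed samples in neighbouring wells, and include subunit alone and a co-expressed kinase-dead mutant. Express each rate relative to full-length kinase from the same route.

A deletion that works only after co-expression has lost nothing essential for catalysis. Mark a segment as probably required only when both routes fail and a soluble, unaggregated complex formed. Evidence for such rescue is limited, so let the paired wells decide for your kinase.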